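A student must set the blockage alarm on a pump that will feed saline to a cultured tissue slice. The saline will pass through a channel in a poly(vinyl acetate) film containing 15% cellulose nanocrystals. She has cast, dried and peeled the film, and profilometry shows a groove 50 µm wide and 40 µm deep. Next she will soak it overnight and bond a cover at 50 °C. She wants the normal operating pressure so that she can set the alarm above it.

**What would most people try first?** They would calculate pressure from the 40 µm depth. Soaking and bonding leave only about 10–20 µm, so normal flow could trigger the alarm.

**How can she preserve the channel?** She should recast, then heat-press the dry film on its mold at 90 °C for one hour before demolding.

**Which height sets the alarm?** She should measure h in bonded cross-sections and use ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], with viscosity μ, length L, flow Q and width w. Deformation makes this approximate, so she should confirm the pressure with saline.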